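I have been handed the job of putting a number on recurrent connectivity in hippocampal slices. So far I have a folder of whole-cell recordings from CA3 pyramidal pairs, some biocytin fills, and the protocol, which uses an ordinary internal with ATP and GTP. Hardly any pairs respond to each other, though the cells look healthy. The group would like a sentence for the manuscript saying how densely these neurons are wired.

My first instinct is to divide hits by attempts and call the network sparse. But every attempt began with a pressurised pipette leaking nucleotides near the synapses, which may have suppressed them before recording started. Healthy cells would not reveal that, and a network connected at around 4–5% could read as 1% or less.

What I need most is a batch of internal without ATP or GTP. I will alternate it with the old recipe in separate slices, holding age, temperature, subregion and spacing constant, for about 500 directions apiece. I must approach gently and track rundown. Then I will take the ratio of the two detection rates, with an interval clustered by animal.

I will trace the fills too, since frequent contacts between silent partners would count against severed axons. Voltage imaging would give me a check without pipettes.

The spill explanation is unproven and the effect may vary between preparations, so I cannot simply scale up our number. For now, my sentence will give a detection rate and name the solution.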